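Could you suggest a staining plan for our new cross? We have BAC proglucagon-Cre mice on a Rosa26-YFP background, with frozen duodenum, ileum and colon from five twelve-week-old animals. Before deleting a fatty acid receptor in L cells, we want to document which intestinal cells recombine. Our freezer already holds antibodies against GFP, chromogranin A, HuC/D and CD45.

The usual first move is chromogranin A for endocrine cells and HuC/D for neurons, followed by CD45 for anything left over. That would leave an important population unidentified, because this driver also marks hormone-negative mesenchymal cells inside villi. They emerge after birth, so your adults are suitable.

Stain for YFP alongside GLP-1, vimentin and α-smooth muscle actin. You need both mesenchymal markers, since some of these cells show one and some the other. Give the lamina propria its own tally from the outset. Search many villi, including proximal duodenal ones, for clustered spindle cells and lacteal-like strands. Judge position, shape and hormone together in confocal stacks, as some L cells contain vimentin.

For each animal and region, divide YFP-positive GLP-1 cells by all GLP-1 cells for coverage, and by all YFP cells, stroma included, for specificity. Record the fraction of villi with labelled cores.

If cores are labelled, check receptor expression and deletion in separated epithelium and stroma. Expression in both calls for confirming any phenotype with an epithelium-restricted driver.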